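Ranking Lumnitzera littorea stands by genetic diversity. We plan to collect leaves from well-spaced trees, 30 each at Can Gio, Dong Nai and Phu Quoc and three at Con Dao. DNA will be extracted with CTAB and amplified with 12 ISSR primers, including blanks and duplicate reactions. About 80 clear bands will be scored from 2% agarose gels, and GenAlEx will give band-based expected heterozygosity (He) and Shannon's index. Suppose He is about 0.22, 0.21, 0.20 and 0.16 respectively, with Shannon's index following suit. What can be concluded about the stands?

What draws my eye is that the stand with the lowest value is also the one represented by three trees. He and Shannon's index are both calculated from estimated frequencies, and a tiny sample misses variants and makes variable loci look fixed. A band carried by 80% of trees will appear in all three about half the time, scoring zero diversity. Scoring 80 bands steadies the average but does not remove this downward bias.

Is it large enough to matter? Con Dao sits about a quarter below the others. Even with codominant markers, three diploid trees recover on average only five-sixths of the true He, turning 0.21 into 0.175. ISSR bands are dominant and hide heterozygotes, so the loss is usually greater, and treating bands as simple binary characters recovers only two-thirds, or 0.14. A stand just as diverse as the others would therefore give roughly 0.14 to 0.18, which brackets the supposed result. Shannon's index suffers from the same missing variants, so its agreement is no independent support. GenAlEx's unbiased He helps, but does not fully correct diploid estimates from dominant bands.

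I also doubt the order of the other three. With 80 bands, I would roughly expect standard errors near 0.02, as large as the entire spread between them.

I would conclude that Can Gio, Dong Nai and Phu Quoc have similar ISSR diversity, and that Con Dao cannot be ranked. Its 0.16 is about what sampling three trees would produce with no real deficit. I'd repeatedly draw three trees from each larger sample, recalculate both indices and see where Con Dao falls in those distributions, expecting it to lie well within them. If more trees exist there, I'd sample towards 20 to 30. If those three are the whole stand, the value describes the survivors, and their rarity is itself the conservation concern.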